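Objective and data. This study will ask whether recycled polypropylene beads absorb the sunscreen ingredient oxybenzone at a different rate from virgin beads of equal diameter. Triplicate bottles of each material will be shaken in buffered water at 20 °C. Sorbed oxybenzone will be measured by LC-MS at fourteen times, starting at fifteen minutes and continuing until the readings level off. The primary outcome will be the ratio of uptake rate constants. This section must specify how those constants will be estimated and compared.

Estimation. An exponential forced through zero blends any fast early rise with slower uptake, sometimes raising k tenfold and reversing comparisons. We will therefore add two refits. The first, q = qe − (qe − q0)exp(−kt), will free q0 and exclude (0,0). The second, run regardless of q0, will integrate dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)] from zero, estimating initial rate r0, relaxation time τ, plateau qe and k. If k decreases substantially, we will report the phases separately. We will declare either material faster only when both refits agree.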